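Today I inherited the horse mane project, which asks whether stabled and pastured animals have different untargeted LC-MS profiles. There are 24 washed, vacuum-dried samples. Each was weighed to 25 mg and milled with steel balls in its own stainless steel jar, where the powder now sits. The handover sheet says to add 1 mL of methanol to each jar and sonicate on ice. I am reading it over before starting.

I will add the methanol straight to the jars, as written. Moving dry powder to a clean tube first matters when steel beads have scratched a plastic tube, because solvent then extracts contaminants that can suppress signals. These jars are steel, so there is no scratched plastic wall, and a transfer would only cost me powder. Since all the weighed hair gets extracted, I can divide intensities by the starting dry mass. I will run the usual procedural blanks and remove features below three times their blank level.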